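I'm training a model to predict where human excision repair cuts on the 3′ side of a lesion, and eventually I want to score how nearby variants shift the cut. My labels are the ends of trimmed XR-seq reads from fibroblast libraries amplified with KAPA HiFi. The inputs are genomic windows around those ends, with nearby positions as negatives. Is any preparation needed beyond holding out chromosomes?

Best answer: Yes, because your model could learn your adapter. Unligated fragments can amplify through mispriming on adapter-like insert bases, which then get trimmed away. That leaves labels too near the lesion, followed by a spurious motif, on held-out chromosomes too.

Retrieve three downstream reference bases per read, in the read's orientation. Length by length, compare the frequency of your 3′ adapter's opening triplet with chance, the product of its background base frequencies. If you find an excess concentrated in short reads, drop every matching read, regardless of length, and filter your negatives identically before training.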